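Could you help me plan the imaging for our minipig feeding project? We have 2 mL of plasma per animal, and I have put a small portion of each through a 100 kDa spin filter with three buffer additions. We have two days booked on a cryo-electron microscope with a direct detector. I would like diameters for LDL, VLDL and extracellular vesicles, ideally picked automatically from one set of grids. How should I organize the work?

Split your remaining plasma by target before freezing anything, because one preparation is unlikely to serve all three. Your filter retains immunoglobulins, fibrinogen and some albumin despite those washes. Projected through the ice, these proteins form a grain that hides LDL, however abundant it is, while larger VLDL stays visible. Automatic picking would undercount LDL and inflate the average diameter.

Keep the retentate for detecting VLDL. For clearer VLDL and vesicles, run a second portion through a 35 nm size exclusion column. This removes the background but also depletes LDL and HDL, so reserve a third portion for LDL, and either pilot density ultracentrifugation or send it for NMR.

Next, take pilot images and confirm that bilayers are resolved. Start with aligned movies at 0.55 nm per pixel, −5 µm defocus and about 32 electrons/Å².

Keep a retentate grid if its ice is thin and vitreous and you can see filled 30–80 nm spheres without bilayers, which are the VLDL. Graininess is no reason to reject it. Call anything of 18–25 nm putative LDL, and don't wait for vesicles, which should turn up only occasionally, at around 50 nm. Work out frequency thresholds and image numbers from your pilot counts.

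Automate only the classes you can see. Train vesicle segmentation on bilayers, with liposomes as plentiful examples, since whole-particle models miss the rarer large vesicles. Get diameters from a Hough circle transform, which copes with broken rings and rejects carbon edges. Check the picks against hand annotations for each preparation, because protein degrades detection.

Finally, image equal amounts of purified LDL in buffer and spiked into your retentate. The evidence for masking is qualitative and comes from one imaging setup, so I cannot tell you how much you would miss in pigs. Don't convert counts into plasma concentrations, because particles can stick to carbon, and remember that vesicles above 200 nm may flatten.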